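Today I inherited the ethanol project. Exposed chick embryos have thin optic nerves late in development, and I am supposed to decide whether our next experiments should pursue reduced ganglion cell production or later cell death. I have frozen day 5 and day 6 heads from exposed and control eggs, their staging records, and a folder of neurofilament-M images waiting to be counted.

My decision depends on whether ganglion cells are already scarce early on, so I need to know what these images count. Neurofilament-M turns on temporarily in precursors of all the retinal neurons. A lower total might reflect fewer amacrine precursors, while an unchanged total could hide a ganglion cell deficit. Could I keep just the cells moving toward the vitreous? No, because amacrine and horizontal precursors go that way too. RA4 would be equally unselective. I need new staining.

First I'll pair embryos by Hamburger–Hamilton stage, particularly since ethanol may delay them. I'll cut at 10 µm and always sample about 300 µm from the optic nerve head, so the maturation gradient cannot create a difference.

Next I'll apply mouse anti-Islet1, starting at 1:50, with rabbit anti-Prox1 at 1:5,000 and DAPI. My count will be Islet1 nuclei without Prox1, across the whole retinal wall in thin confocal planes. That disposes of horizontal cells.

For day 6, I'll add choline acetyltransferase and reject positive cells, because cholinergic amacrine cells otherwise meet my definition. Their share is unknown, so I'll record it. Brn3a is my fallback cross-check. Day 5 needs the same precaution if development looks accelerated.

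In both groups I'll confirm that Islet1 avoids AP2α cells and, on day 6, mostly matches Hu C/D at 1:100. Neither result would rule out cholinergic cells. Where both antibodies are mouse, I'll develop Islet1 first with tyramide at around 1:5,000 and include a control showing that the regular secondary misses it.

I'll file the old images under mixed precursors and young neurons. An early deficit in my new estimates would point toward production, though I'd still need to exclude early death. Normal early numbers would send me to later ages. From day 7, I'll have to validate something more specific, probably Brn3a.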